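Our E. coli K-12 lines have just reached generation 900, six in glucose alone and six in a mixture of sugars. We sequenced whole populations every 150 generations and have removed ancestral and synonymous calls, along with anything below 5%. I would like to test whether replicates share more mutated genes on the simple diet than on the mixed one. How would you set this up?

Make two gene lists per line, one from every mutation and another from mutations individually detected in at least two of its samples. For each version, average J = |A∩B| / |A∪B| within diets and test the difference by shuffling lines between diets.

You need both because private, single-sample mutations depress J, which can create a diet effect when one diet has more. Some will exceed 5%, and correcting for random overlap won't cancel them. Publish both effect sizes, drawing conclusions about durable change from the repeatedly detected mutations.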